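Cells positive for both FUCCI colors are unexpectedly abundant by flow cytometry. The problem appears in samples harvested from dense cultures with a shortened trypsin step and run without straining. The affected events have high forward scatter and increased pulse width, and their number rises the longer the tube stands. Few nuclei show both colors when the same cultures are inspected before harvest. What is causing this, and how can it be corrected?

These are almost certainly doublets and clumps, in which a red cell and a green cell are read as one event. Short trypsinization leaves dense cultures incompletely separated, and cells reaggregate while standing.

- Restore the full trypsin step, pipette gently and confirm single cells under the microscope. Harvest at 70 to 80% confluence where possible.
- Resuspend at about one million cells per mL in cold calcium- and magnesium-free PBS with 1% BSA and 2 mM EDTA.
- Pass through a 35 to 40 µm strainer immediately before running.
- Gate singlets on forward scatter area versus height, then width, which may also rescue existing data.

If stringy clumps persist, treat with DNase I in magnesium-containing buffer without EDTA. A small, genuine G1/S double-positive population should remain, matching what you see before harvest.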